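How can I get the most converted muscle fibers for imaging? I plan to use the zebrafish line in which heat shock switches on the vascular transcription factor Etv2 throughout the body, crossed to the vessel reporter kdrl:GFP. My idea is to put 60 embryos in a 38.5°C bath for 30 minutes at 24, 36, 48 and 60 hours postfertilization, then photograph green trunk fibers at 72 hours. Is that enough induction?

Keep only the first shock. In this line, four shocks 12 hours apart eliminate the response you want to photograph. One or two leave apparently converted, GFP-positive fibers at 72 hours, but four leave none. Four inductions also dim the reporter in native vessels and cause swelling around the heart, which heat alone does not do. The reason the muscle response vanishes is unresolved.

For your images, do this:

1. Stage the embryos carefully, because responsiveness declines from 22 to 30 hours and then ends.
2. At 24 hours, give one 30-minute shock at 38.5°C.
3. Return them to 28.5°C.
4. Avoid anything that blocks the growth factor VEGF, which converted cells need to survive and mature.

Expect partial conversion and some damage to native vessel sprouts even then.

If a later project calls for repeated induction, test it before adopting it:

1. Divide one clutch into groups receiving zero, one, two or four shocks. Include equally heated siblings lacking inducible Etv2.
2. At 36, 48 and 72 hours, count GFP-positive cells outside native vessels. Include cells that no longer look like muscle, or you will miss those that have changed most.
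3. Score native vessels, blood flow and swelling at the same times.
4. Examine each group again 48 hours after its last shock, so that recovery times match. For your four-shock schedule, that means 108 hours.

If four shocks equal one in both response and health, use either schedule. If the signal goes and then returns, allow longer recovery. If it stays absent and the embryos are sick, use one pulse, or try weaker or muscle-restricted induction to see whether that helps. If it stays absent in healthy embryos, use one pulse.

For the present job, shock your 60 embryos once at 24 hours and photograph them at 72.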